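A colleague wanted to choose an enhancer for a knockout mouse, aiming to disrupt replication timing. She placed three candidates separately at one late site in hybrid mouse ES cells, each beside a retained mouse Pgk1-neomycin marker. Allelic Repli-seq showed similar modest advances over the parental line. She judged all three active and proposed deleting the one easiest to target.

Hold the mouse order. All three lines share mouse PGK, which can itself bring late DNA forward, so the candidates might all be inactive. Repeat the insertions with human PGK driving a short, polyadenylated marker that faces away from long genes. In that arrangement, the human promoter rarely disturbs timing. Because sites can differ, include an enhancer-free cassette and verify that its between-allele difference in log2(early/late) matches the parent's. Then choose among candidates that exceed this control, retesting without the marker any that raise its transcription.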